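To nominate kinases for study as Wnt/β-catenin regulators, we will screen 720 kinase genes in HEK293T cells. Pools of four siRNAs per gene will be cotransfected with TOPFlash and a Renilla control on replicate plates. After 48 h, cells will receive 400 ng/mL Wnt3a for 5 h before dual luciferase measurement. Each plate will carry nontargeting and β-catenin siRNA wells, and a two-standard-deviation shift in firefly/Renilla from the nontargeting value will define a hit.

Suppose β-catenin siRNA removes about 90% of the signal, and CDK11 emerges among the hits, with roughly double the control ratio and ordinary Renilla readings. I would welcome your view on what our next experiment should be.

Let's trace the signal from siRNA to light. We deliver four duplexes, which should deplete CDK11, probably both the nearly identical CDK11A and CDK11B. Each can also repress other transcripts through its seed sequence. Partial loss of a Wnt brake such as AXIN1 or APC could give a twofold rise, so this alternative is large enough to test, although nothing here particularly points to it. It would usually follow one duplex and persist when we restore CDK11.

Next, Wnt3a stabilises β-catenin, which drives firefly transcription. Losing 90% of the signal with β-catenin siRNA tells us that this part works. The transcript then has to be processed and translated, and CDK11 participates in transcription and splicing, so a general expression effect is conceivable. Finally, we divide by Renilla. To double the ratio through sick cells or a shrinking denominator alone, Renilla would need to halve. It is ordinary, so we most likely have a real increase in firefly output.

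We can therefore nominate CDK11 as a candidate negative regulator, and our next experiment should be to split the pool and attempt rescue. We test the four siRNAs individually, measure CDK11 depletion, and add back siRNA-resistant wild-type or kinase-dead CDK11 near endogenous levels. We read TOPFlash with and without Wnt3a, alongside FOPFlash. If at least two duplexes raise TOPFlash selectively and wild-type CDK11 reverses the rise, we move on to endogenous AXIN2 and β-catenin, with the kinase-dead result telling us whether catalysis is needed.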